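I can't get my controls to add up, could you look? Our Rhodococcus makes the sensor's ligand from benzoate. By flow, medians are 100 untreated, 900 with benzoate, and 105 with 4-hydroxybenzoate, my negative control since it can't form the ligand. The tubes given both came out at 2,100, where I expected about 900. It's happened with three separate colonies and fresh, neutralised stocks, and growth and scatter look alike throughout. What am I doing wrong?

Probably nothing. A compound that can't form the ligand or induce alone can still amplify the benzoate response. My best bet is that 4-hydroxybenzoate acts by feeding the protocatechuate branch of the β-ketoadipate pathway, which converges with benzoate's catechol branch. The mechanism is uncertain:

- Cross-regulation or a metabolic benefit could increase benzoate uptake or conversion.
- Inhibition or cross-regulation could slow ligand removal.
- Less likely, it enhances the sensor's response to existing ligand.

Run a time course with benzoate alone and both compounds, measuring fluorescence alongside benzoate and ligand by HPLC or LC-MS. More ligand without faster benzoate consumption favours slower removal, faster consumption favours increased supply, and unchanged intracellular ligand points to the sensor or reporter.

Without analytics, titrate 4-hydroxybenzoate well downward at fixed benzoate, since a little may suffice, including a constitutive reporter to check for general brightening. If you can, delete pobA, which converts it to protocatechuate, and repeat all four conditions. Losing the boost would implicate that branch. Use vehicle as your negative control meanwhile.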